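Anyone sequencing single nuclei would assume that abundant mitochondrial RNA means a botched preparation. Nuclei have no mitochondria, after all. But dying tumor regions can yield such profiles from well-handled tissue, and deleting them undercounts cancer cells. When a sign of rubbish also marks a real population, cleaning removes that population.

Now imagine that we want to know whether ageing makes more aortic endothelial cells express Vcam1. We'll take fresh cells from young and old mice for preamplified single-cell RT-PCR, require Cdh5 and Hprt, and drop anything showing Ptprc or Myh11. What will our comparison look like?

Notice that one signal, however faint, ends a cell's candidacy. If our targets commonly bear it, they leave with the impurities. Like mitochondrial RNA, the muscle transcript Myh11 is meant to expose bad material. But aortic endothelial cells can all carry some. You couldn't deduce that; it's a thinly documented observation with no settled explanation. We may have no cells to compare.

So we measure how strong Myh11 is against actual aortic smooth muscle. Given a clear gap, we draw the line halfway between the two median Cts and retain the weaker side. Then we ask for independent support: endothelial Gpr116 and Eltd1 should be on, and muscle Lgr6 and Mrgprf low or off.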